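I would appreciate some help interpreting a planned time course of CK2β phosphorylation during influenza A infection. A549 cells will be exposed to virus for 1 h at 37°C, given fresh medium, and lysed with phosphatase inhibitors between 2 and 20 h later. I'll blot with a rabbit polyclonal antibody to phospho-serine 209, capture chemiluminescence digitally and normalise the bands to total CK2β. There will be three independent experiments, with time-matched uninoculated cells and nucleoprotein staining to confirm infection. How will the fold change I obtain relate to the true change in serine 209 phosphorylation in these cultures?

Serine 209 is a CDK1 site whose phosphorylation varies with the cell cycle, so dividing A549 cells will probably give some signal before infection. Could that baseline leave no room for a rise? The site would have to be almost fully occupied already, which is unlikely in an asynchronous culture where only a few percent of cells are in mitosis. Even then, a flat blot would correctly report that phosphorylation had not increased. Nothing about this cell line should prevent the antibody from detecting additional phosphorylated protein, and digital capture lets you choose unsaturated exposures.

Your fold change should therefore follow the true change in direction and approximately in size. Subtract background, keep both bands within the linear range, and divide the phospho-to-total ratio in infected cells by that in the time-matched control. This accounts for changes in CK2β abundance and for drift after the medium change. The result is the relative change in phosphorylation per unit of CK2β, averaged over the culture, and the spread across your three experiments will show how precisely you have measured it.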